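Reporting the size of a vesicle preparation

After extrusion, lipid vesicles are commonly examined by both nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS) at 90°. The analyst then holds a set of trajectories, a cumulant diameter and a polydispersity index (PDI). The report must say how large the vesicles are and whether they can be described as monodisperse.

A hurried report can declare a polydisperse sample uniform by quoting NTA after thin-shell intensity conversion. That calculation typically yields a relative variance only about three-fifths of the PDI and brings the means no closer overall.

Preserve the original number weighting. Estimate the fraction pᵢ at each diameter dᵢ by iterative maximum likelihood. Pair m = Σpᵢdᵢ with the cumulant diameter and Σpᵢ(dᵢ − m)²/m² with the PDI, and base the verdict on both widths. Beyond extruded phosphatidylcholine at this angle, the advice is untested, so first compare each weighting with DLS across several samples.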